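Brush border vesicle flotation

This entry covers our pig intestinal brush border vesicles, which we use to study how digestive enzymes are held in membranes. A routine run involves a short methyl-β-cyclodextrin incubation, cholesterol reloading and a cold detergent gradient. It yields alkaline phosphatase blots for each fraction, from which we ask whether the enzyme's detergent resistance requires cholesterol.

1. Reserve vehicle, treated, reloaded and time-matched buffer aliquots from at least three preparations. The last separates reloading from simply waiting.
2. Pellet them without detergent at 100,000 × g for an hour. Measure protein and blot total enzyme, because lost enzyme can resemble displaced enzyme.
3. Above all, quantify phosphatidylcholine and sphingolipids as well as cholesterol. Light treatment can lower their shares and shift proteins with no apparent change in total cholesterol, which a single assay would misread as failure.
4. Record 1 − treated/vehicle for each lipid per milligram of protein, since composition percentages depend on one another.
5. Complete the gradients whatever the cholesterol reading, because the enzyme may have moved regardless.
6. Credit cholesterol only when it alone drops and reloading normalizes both it and flotation. Reloading can also rescue after other lipids are lost. In that case, record a cyclodextrin-sensitive effect reversed by cholesterol loading.
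7. Check the lipid profile for each new batch. Experience elsewhere is mixed, and these vesicles may lose mostly cholesterol.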